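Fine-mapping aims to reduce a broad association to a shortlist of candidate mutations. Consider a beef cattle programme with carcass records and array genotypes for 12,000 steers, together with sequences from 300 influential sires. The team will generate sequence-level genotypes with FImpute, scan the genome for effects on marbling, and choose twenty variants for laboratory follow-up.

Locate regions with abundant sequence variants but scarce array markers before imputing or ranking anything. Ordinary filters miss them, yet they can cost a whole chromosome's run or quietly distort the shortlist through inaccurate genotypes. Compare both counts in every 1-Mb interval with their chromosome medians. Where FImpute aborts, omit the most abnormal block from the sire genotypes, steer genotypes and map, then reindex and repeat. Describe that block as untested, since it could still contain a marbling mutation. Annotate candidates in the other abnormal intervals, and genotype them directly before committing laboratory effort.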